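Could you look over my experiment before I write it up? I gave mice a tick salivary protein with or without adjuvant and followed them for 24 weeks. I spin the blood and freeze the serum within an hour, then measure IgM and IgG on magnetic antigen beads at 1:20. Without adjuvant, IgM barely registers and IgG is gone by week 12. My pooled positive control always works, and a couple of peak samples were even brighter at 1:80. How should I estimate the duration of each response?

Those samples that brightened at 1:80 suggest something in the serum is suppressing detection. Your quick freezing preserves complement, which probably obstructs the secondary antibody and can cost you half to nine-tenths of the signal. A strong control survives that loss, but your unadjuvanted group may not. Switching to 1:80 could help abundant IgG while still missing weak IgM.

Take early, peak, week 12 and naive sera, and give an aliquot of each a single 30-minute incubation at 56°C before diluting. Run them beside untreated aliquots in doubling dilutions from 1:20 to 1:160 for both isotypes. Heating has not helped in every lab, so check that it boosts immune sera clearly more than naive ones. Heated signals should fall steadily with dilution, and uncoated beads should stay near background.

Build new cutoffs for each isotype, treatment and dilution from about 25 negatives, using their mean plus three standard deviations. Your old cutoffs could give false positives after heating. If weak samples now separate better, rerun both groups heated, probably at 1:20, and estimate duration from those readings.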